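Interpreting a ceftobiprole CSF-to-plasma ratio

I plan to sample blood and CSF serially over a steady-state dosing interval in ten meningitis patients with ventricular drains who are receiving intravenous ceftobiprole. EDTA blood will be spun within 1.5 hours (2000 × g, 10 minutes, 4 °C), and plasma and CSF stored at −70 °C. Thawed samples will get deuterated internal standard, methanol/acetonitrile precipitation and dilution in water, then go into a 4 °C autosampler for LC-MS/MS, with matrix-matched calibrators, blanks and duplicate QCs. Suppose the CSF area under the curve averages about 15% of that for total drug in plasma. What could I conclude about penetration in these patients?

The denominator is total plasma drug, whereas only unbound drug is available to cross into CSF. For a highly bound antibiotic such as ceftriaxone, that distinction can change apparent penetration several-fold. Ceftobiprole, however, is only about 16% protein bound. Taking binding in CSF as negligible, your ratio becomes 0.15/0.84, or roughly 18% of unbound plasma exposure. Low albumin in these patients would just move it back towards 15%, and even doubling the bound fraction would raise it only to about 22%. Binding therefore leaves the interpretation unchanged.

You could conclude that ceftobiprole reaches ventricular CSF in these patients, with an average exposure about one-seventh of that in plasma. That is partial penetration, and it is plausible for a hydrophilic beta-lactam when the meninges are inflamed. Comparing areas over a full steady-state dosing interval is the right way to measure it. CSF concentrations lag behind plasma and fluctuate less, so a ratio from a single pair of samples would depend heavily on when they were drawn.

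Calculate the ratio for each patient, and report the mean with its confidence interval and the individual range. Give CSF protein, cell count and drainage volume alongside, so readers can see the conditions under which it was measured. The estimate describes ventricular CSF in drained meningitis patients, and penetration would probably be lower with uninflamed meninges.

Whether that exposure is sufficient depends on the absolute concentrations, which you will also have. As a rough illustration, an average plasma concentration of 12 mg/L would give about 1.8 mg/L in CSF, comfortably above an MIC of 0.25 mg/L but marginal against one of 2 mg/L. Report the approximately 15% penetration together with the fraction of the dosing interval that each patient's CSF concentration stays above the relevant MIC.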